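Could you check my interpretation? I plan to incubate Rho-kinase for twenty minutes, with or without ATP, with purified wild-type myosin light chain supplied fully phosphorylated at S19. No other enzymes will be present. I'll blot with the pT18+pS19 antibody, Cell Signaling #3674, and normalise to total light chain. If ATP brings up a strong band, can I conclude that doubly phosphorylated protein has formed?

Unequal loading is the usual objection, but your normalisation covers it. More interesting is that a single probe identifies your product, and probes can pick up extra targets in unfamiliar material. The dye QUMA-1, for example, marks folded RNA in human cells but also lights up DNA in malaria parasites.

For that to happen, a second target must exist. Here it would be light chain phosphorylated only at T18: this antibody looks strictly di-phospho-specific in native lysates, yet detects that form of the S19A mutant on blots.

Your molecules all start with phosphate on S19, and nothing in the tube removes it. Any that gain phosphate at T18 therefore carry both. Run the blot as planned, and read the ATP-dependent band as di-phosphorylation.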